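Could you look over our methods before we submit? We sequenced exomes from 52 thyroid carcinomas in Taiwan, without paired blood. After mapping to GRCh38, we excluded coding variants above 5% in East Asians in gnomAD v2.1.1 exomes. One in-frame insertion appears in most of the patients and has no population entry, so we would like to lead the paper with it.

Hold that claim until you reannotate. Even very common inherited alleles can be absent from a database, so a missing entry does not establish rarity. Normalize your calls, preserve blanks as unknown, and exclude anything exceeding 5% in ancestry-matched current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Taiwanese panel. Updating the exome release alone may remove about a quarter more variants. Evidence for that size is limited, so count removals under both releases yourself. If the insertion survives, test matched normal tissue before calling it somatic.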